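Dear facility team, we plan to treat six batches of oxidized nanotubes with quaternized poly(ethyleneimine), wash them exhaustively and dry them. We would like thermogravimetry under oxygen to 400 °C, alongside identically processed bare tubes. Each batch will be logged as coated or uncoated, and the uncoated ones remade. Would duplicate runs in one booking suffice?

Instrument drift is little concern with controls in the same booking. Mass loss does lump contributors together, though, and can exaggerate the one you care about. NADH consumption similarly overstates yeast complex I activity when a contaminating enzyme shares the substrate.

Your coated tubes will probably burn along with their polymer, which can inflate a loading two- to threefold. Measuring an amount would call for nitrogen analysis. But you are recording only whether coating is present, and this extra burning needs a coating to begin with. It cannot make a bare batch look coated.

Duplicates are a reasonable plan. Send all six batches with the control, and mark a batch as coated when both losses clearly exceed the bare tubes' range.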